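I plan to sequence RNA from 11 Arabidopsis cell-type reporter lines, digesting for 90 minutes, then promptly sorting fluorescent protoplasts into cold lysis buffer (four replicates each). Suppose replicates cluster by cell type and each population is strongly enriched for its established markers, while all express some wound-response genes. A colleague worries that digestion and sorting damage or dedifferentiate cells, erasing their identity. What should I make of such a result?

That result would show that the cells kept their identities, with a wound response superimposed. If identity had been erased, the populations would converge and lose their established markers, whereas yours would separate by cell type with the right markers in each. Ninety minutes is ample for inducing stress genes, but dedifferentiation generally takes many hours to days, and prompt lysis stops further change. All 11 lines also undergo the same treatment, so a shared wound response cannot readily explain their distinct profiles. Go ahead and use the data to compare cell types, flagging the wound-response genes as probably induced by the preparation.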